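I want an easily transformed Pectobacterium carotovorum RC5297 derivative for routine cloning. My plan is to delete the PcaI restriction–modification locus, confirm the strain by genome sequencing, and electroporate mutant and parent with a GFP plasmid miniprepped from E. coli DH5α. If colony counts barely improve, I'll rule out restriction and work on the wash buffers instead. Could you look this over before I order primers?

Your deletion takes out the methyltransferase too. In RC5297, that releases PcaII, a methylation-dependent endonuclease, and the mutant takes ordinary E. coli plasmid poorly. A small gain could therefore mean that one barrier replaced another.

Before trusting a whole-locus mutant, transform it with equal amounts of plasmid from itself, the parent and E. coli. If its own clearly beats the parent's, restore the methyltransferase while growing competent cells, alongside an empty-vector control.

For your cloning host, delete only the endonuclease genes, then divide its transformants per microgram by the parent's to measure restriction.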